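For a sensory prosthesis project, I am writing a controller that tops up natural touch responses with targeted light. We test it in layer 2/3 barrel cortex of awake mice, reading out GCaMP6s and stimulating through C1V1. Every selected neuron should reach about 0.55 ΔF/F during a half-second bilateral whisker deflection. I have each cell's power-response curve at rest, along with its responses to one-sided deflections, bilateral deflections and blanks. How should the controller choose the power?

Give the controller two rules, selected by each cell's tuning. Using reserved trials, calculate the ROC area between sides to identify contralateral preference, and twice the touch-versus-blank area minus one to grade responsiveness.

For a strongly responsive contralateral cell with touch response S, look up the power that yields 0.55 − S at rest. For an untuned or ipsilateral-preferring cell, look up 0.55 − S + D, beginning with D = 0.1. A driven cell with S = 0.25 thus needs a light response of 0.30, whereas a silent cell needs 0.65, if safe power allows.

The extra light offsets suppression recruited by touch. Well-driven neurons show almost no net loss, so compensating everywhere would push them about 0.1 over your goal. Compensating nowhere would leave most other cells under it.

Treat these settings as first guesses for class averages, because it is unknown whether D grows with the light response. At several powers, alternate light, touch, both and neither. Set each class's D to its summed single responses minus its combined response, and update the lookup.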